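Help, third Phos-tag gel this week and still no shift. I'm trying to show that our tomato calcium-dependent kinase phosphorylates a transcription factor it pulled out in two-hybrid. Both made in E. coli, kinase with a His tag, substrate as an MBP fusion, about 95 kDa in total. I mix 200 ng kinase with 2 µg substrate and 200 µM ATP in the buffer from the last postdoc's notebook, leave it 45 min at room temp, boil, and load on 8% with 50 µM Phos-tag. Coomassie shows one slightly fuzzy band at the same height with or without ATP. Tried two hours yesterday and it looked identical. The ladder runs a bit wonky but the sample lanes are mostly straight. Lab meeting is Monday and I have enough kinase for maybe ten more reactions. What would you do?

I'd suspect the gel first, because 95 kDa barely resolves on 8% with 50 µM Phos-tag. Before spending more kinase, though, check that the inherited buffer has magnesium and more calcium than chelator.

- Set up four reactions: complete, no ATP, no kinase, and EGTA replacing calcium. Use 25 mM Tris pH 7.5, 10 mM magnesium chloride, 0.5 mM calcium chloride, 1 mM DTT and 1 mM ATP for an hour at 30 °C. Split each across several gels.
- Run 300 to 500 ng substrate on 6% with 25 µM Phos-tag and 50 µM manganese chloride, until the band is well down. Try leftover samples first. Omit the prestained ladder, which often distorts these gels.
- Run another portion on ordinary SDS-PAGE and stain with Pro-Q Diamond, which needs no shift. A reaction spiked with radiolabeled ATP is even better if available.

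An ATP-dependent substrate signal means the gel was the problem, though you'll need an MBP-only control. If only the kinase gains signal, it's active, so try cleaving off MBP or using shorter fragments around the predicted sites, including any within a domain, since misfolding in E. coli can hide them. Fragments can also expose normally buried sites, so confirm any hit in plant-expressed protein. If neither protein gains signal, test histone III-S before remaking the kinase, since it may have already autophosphorylated in E. coli.

Save some complete reaction and its no-ATP control for mass spectrometry, your fallback after Monday.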